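## Cysteine can miss a known nitroxyl donor

A scavenger test can give a false negative because of the buffer it is run in. L-cysteine is used to scavenge nitroxyl (HNO), so vessel relaxation that survives cysteine is usually taken to be independent of HNO. Yet in healthy rat mesenteric arteries in Krebs buffer without a metal chelator, 3 mM cysteine added just five minutes earlier fails to inhibit relaxation to Angeli's salt, a known HNO donor. Including the chelator EDTA restores inhibition.

Without a working positive control, overlapping concentration-response curves in chelator-free buffer therefore cannot rule out HNO. Success in another experimental group is no safeguard: in the same EDTA-free buffer, cysteine clearly inhibits the Angeli's salt response in diabetic arteries. An effect that appears only in disease does not by itself show that the mediator has changed.

Trace metals are the likely reason for the failure. Copper may oxidise HNO to nitric oxide, which still relaxes the vessel, although scavenging nitric oxide reveals no such component. Alternatively, metals may oxidise the cysteine itself. Why diabetic arteries differ is unknown.

## Add EDTA and read the whole curve

Include EDTA in the Krebs buffer when testing for HNO with cysteine. The concentration needed isn't established, but about 26 µM, conventional in artery buffers, is a starting point to adjust.

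Count either a rightward shift (lower potency, or pEC50) or a lower maximal relaxation as inhibition. In diabetic rat mesenteric arteries, cysteine shifts the Angeli's salt curve with little change in maximum. In rat carotid arteries with other relaxation pathways blocked, it lowers maximal relaxation to acetylcholine without a clear shift.

Inhibition supports HNO involvement but does not prove it. Even with EDTA, cysteine also inhibits relaxation of rat mesenteric arteries to sulfide donors, apparently by reacting with them directly.

## Other vessels and existing results

The EDTA rescue holds for Angeli's salt in healthy rat mesenteric arteries. Whether it extends to other vessels, species, donors or endogenous HNO isn't established.

In another preparation, or before trusting a chelator-free null result, compare full Angeli's salt curves with and without 3 mM cysteine, using the same buffer and experimental group. If cysteine neither shifts the curve rightward nor lowers its maximum, your assay is missing a known HNO donor.

A clear inhibition obtained without EDTA still stands. By default, include EDTA for every group, and treat a chelator-free null result that lacks its own positive control as inconclusive.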